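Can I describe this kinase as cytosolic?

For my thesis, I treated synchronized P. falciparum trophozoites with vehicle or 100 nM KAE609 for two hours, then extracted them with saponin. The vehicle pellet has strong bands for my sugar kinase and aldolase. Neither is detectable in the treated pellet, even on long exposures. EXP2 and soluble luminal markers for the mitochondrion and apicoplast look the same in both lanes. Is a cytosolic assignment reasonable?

Rejecting this blot because the dose was below 1 µM would discard a sound result. The higher dose matters when some target stays in the pellet. Certain cytosolic enzymes escape less readily than aldolase, so their residue at 100 nM can pass for an organellar pool.

Your kinase left completely, so there is no residue to misread. Too little drug could only have kept more of it behind, and the retained luminal markers argue against rupture of those organelles. Go ahead and report that the extraction supports a cytosolic location.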